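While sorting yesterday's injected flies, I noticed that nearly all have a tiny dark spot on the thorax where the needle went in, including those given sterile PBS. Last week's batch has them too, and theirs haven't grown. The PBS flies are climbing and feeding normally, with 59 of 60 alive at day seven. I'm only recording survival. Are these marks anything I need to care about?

No, those are normal melanized wound scabs. Piercing the cuticle activates phenoloxidase, which deposits melanin at the site within hours, whether or not bacteria are present. The mark usually stays for life. With spots that aren't growing and 59 of 60 PBS flies alive and behaving normally at day seven, your injections look good.

Keep the marked flies in your analysis and carry on, with no need to score the spots. They are a handy sign that the needle went in, though they don't confirm delivery of the dose, and some are too faint to see, so don't exclude a fly just because it lacks one.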